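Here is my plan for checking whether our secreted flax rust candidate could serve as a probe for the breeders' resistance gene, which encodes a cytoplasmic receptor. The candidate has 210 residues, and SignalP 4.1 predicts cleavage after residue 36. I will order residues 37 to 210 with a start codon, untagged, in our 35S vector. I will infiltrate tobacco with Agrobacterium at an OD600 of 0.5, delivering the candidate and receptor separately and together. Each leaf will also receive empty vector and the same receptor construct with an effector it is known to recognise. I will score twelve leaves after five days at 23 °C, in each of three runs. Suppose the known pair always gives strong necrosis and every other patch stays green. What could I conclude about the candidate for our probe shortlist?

Strong necrosis with the known pair on every leaf tells you that the receptor construct works, that delivery is adequate, and that these plants can respond at 23 °C within five days. With thirty-six leaves over three runs, chance is a poor explanation for the green patches. Leaving off a tag avoids masking a recognition surface, and removing the signal peptide is sensible when the receptor is cytoplasmic.

The control, however, uses a different effector, so it says nothing about the protein your new construct makes. Is residue 37 really where the rust's mature protein begins? You have only a prediction for that. SignalP is better at recognising a signal peptide than at placing its cleavage site, and 36 residues is long for a eukaryotic one, most being around 15 to 30. It could be right, but if cleavage actually occurs near residue 20, you will have removed about sixteen residues of the mature protein.

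That loss might be harmless, since many effectors have dispensable amino termini. It might also remove part of the recognition surface, or a strand or cysteine needed for folding, leaving a product that is quickly degraded. A real recognised effector would then give green patches on every leaf, exactly as an irrelevant protein would. With no measure of accumulation, you couldn't tell whether the receptor had even encountered it, and you might discard the probe the breeders need.

Since you haven't ordered yet, I would add a second untagged construct beginning at the earliest plausible cleavage site after the hydrophobic core. I would also check accumulation by blotting tagged copies of both versions, keeping the untagged ones for scoring. If the longer protein accumulates and still gives no necrosis, dropping the candidate would be reasonable.

Most candidates won't match a given receptor, so a true negative remains the likelier outcome. But from the result you describe, I would conclude only that the 37 to 210 construct triggers no visible response, and keep the candidate listed as unresolved.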